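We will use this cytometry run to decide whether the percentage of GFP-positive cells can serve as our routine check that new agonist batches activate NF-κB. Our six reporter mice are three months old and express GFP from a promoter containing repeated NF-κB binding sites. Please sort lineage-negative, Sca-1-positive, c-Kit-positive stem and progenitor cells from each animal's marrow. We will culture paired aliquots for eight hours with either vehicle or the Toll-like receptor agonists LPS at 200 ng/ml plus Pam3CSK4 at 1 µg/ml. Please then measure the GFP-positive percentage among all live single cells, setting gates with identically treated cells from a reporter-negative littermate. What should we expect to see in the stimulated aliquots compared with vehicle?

These stem and progenitor cells express TLR4 and TLR2, and both doses should activate NF-κB. Eight hours is enough for GFP to be made and mature. The agonists also alter Sca-1 expression and can change autofluorescence, but we sort beforehand, count all live singlets and gate on identically treated reporter-negative cells, so neither should create a false response.

Sorting and culture can themselves activate NF-κB, and GFP may persist from activity in the marrow. Our vehicle aliquots may therefore contain plenty of positive cells, which add nothing to the percentage when they become brighter. Pairing will reveal how much room remains for an increase, which is part of what this run is meant to establish.

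The reporter also inherits the behaviour of the chromosome carrying it. One common NF-κB GFP line has its reporter at Hprt, on the X chromosome. If ours does, a heterozygous female would silence it in roughly half her cells. Even with every cell responding, she would reach only about 50% positive, varying with X-inactivation skew, whereas a male could approach 100%. Neither locus nor sex is specified here, so this is a conditional risk, but it could make donor differences look like batch differences.

Then there is the mixture. Both agonists signal through MyD88 to NF-κB, so each can cover for the other. Once Pam3CSK4 has pushed a cell over the GFP threshold, inactive LPS could leave its classification unchanged, and the reverse also holds. A convincing response to the pair therefore risks passing a dead batch of either.

I am fairly confident that we will see a higher GFP-positive percentage after stimulation, though much less sure of its size, and a plateau near half need not mean weak agonists. Before making this our routine check, we should confirm the reporter's locus, avoiding heterozygous females if it is X-linked, and test each new agonist on its own against vehicle.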